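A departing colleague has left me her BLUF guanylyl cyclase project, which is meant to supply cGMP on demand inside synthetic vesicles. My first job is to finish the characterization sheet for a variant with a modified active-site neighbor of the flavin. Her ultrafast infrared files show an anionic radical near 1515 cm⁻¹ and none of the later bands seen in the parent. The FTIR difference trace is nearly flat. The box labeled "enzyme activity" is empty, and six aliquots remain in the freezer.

My first impulse is to write "none," since two techniques seem to agree. But what did each actually measure?

The laser experiment says that a single excitation rarely, if ever, reaches the signaling state. Our vesicles will sit under an LED for minutes. With two states, occupancy settles at f = ΦσI/(ΦσI + 1/τ), where Φ is the quantum yield, σ the cross-section, I the photon flux and τ the lifetime. If molecules switch on just once every ten seconds and stay on for ten, half are on at any moment.

Nor can I lean on the FTIR. It follows lit occupancy minus dark occupancy, so a sample that starts partly on could look flat while making plenty of cGMP. Efficiency near the parent's is still possible.

I will start with a visible spectrum in the dark and another while the LED stays on. Even a small red shift of the flavin would make me expect activity, though it would only be a hint.

Most of the protein goes to the measurement that decides the matter, which is turnover under constant light, shift or no shift. I can couple pyrophosphate release to NADH oxidation and watch 340 nm, running the parent in parallel. I also need both dark rates in absolute units, because a high baseline would point toward pre-activation and make the fold response look poor.

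Next I will titrate GTP and fit v = kcat[E][S]/(KM + [S]). The sheet gets kcat, KM and kcat/KM, as the ratio alone might disguise a slower enzyme. Finally, I will quench some illuminated reactions and add the coupling mix afterward, to check that light is not disturbing detection.

There is little precedent here, and my two explanations are hypotheses. The variant may really be dead. Until I have rates, the box will say "not yet measured."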